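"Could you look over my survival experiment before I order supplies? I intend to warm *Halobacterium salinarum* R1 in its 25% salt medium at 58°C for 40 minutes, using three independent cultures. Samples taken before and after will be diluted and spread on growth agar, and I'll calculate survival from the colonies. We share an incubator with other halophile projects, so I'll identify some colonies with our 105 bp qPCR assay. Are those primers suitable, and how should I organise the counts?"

Your primers and your plan are suitable. Target length matters when survival is read from qPCR after treatment with propidium monoazide, a light-activated dye meant to silence DNA from membrane-damaged cells. In brine, that dye suppresses heat-killed R1 poorly and inflates low survival. That assay needs 2 M NaCl, EDTA pretreatment and a 579 bp target together.

Your survival figure comes from colonies, which dead cells cannot form. The PCR only identifies what has grown, and a short target does that job well.

1. Mix each culture thoroughly and remove the unheated sample. Dilute and plate it promptly, as described below.
2. Heat equal volumes in matching capped tubes. Start the 40 minutes when the liquid reaches 58°C, and cool all tubes in the same way.
3. Make tenfold serial dilutions in sterile medium or its full-strength salts, changing tips at each transfer. Water would lyse the cells.
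4. Spread 0.1 ml of several dilutions on duplicate plates. Include less diluted portions of the heated samples, since they may contain few survivors.
5. Bag the plates to prevent drying and incubate at your normal growth temperature. Allow one to two weeks, continuing until the counts stop rising.
6. Count plates bearing roughly 30 to 300 colonies. Colony-forming units per ml equal the count multiplied by the dilution factor and divided by 0.1 ml.
7. For each culture, divide the heated value by the unheated value and multiply by 100. If even undiluted samples yield nothing, report survival as below the detection limit.
8. Pick well-separated colonies into water and run your identification assay on diluted lysate in the usual way.

Report the three percentages and their spread as colony-forming survival on that medium. Go ahead and order the agar and the 105 bp primers.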